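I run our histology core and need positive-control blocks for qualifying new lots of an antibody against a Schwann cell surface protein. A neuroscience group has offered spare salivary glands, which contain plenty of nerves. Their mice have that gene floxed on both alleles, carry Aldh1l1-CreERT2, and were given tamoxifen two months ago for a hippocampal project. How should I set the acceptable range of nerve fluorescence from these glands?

Ask for glands from their tamoxifen-treated Cre-negative littermates and set your range on those. The offered tissue may be partly depleted of your antigen. Although used for astrocytes, this driver can lower a floxed protein in tongue nerves, where Schwann cells express Aldh1l1. A depleted standard would give you a misleadingly low range. Support is limited to one protein in tongue, so salivary nerves need their own check.

If you want to use the Cre-positive blocks as well, qualify them first:

1. Look for Aldh1l1 in S100-positive gland nerves, and ask whether Cre reporter tissue is available.
2. Stain both genotypes together with a trusted antibody lot.
3. Define glial regions by S100, subtract background from your antigen channel, and compare per-mouse averages. Partial loss can still look convincingly positive by eye.
4. If intensities agree, confirm hippocampal induction and test nerve for recombination before recording the cells as spared.

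Then run each new lot beside the old one on adjacent sections of your Cre-negative standard.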